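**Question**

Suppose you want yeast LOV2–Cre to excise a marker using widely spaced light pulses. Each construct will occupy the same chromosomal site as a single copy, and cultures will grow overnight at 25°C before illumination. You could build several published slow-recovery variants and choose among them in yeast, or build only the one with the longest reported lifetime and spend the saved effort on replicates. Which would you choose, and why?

**Model answer**

Differences in gene dosage might seem to confound a comparison, but single copies at one site exclude them.

Both routes use mutations described by just one of their effects. Because a protein's functions draw on common parts, such a description may omit serious damage. Mutants of ATG2A labelled as defective in lipid transfer, for example, can also be poor at holding membranes together.

Here the label is "slow recovery", and the omitted effect may be a loosened cage, possibly because the same residues stabilise the dark fold. Irreversible excision would accumulate overnight. A high final yield could then be credited to a long-lived lit state, and replicates would merely repeat the error.

I would build several. Recovery mutations in this fusion often damage switching, so higher background is a better initial assumption than an unchanged baseline. Reports from other laboratories are mixed, and each candidate needs testing. I would grow each beside the parent for equal times, lit and unlit, and report the dark fraction separately from induction, calculated as (light − dark)/(ceiling − dark), with the ceiling measured. After rejecting leaky or unresponsive variants, I would vary pulse spacing to estimate deactivation in the survivors, because the change can be far smaller than in isolated LOV2.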